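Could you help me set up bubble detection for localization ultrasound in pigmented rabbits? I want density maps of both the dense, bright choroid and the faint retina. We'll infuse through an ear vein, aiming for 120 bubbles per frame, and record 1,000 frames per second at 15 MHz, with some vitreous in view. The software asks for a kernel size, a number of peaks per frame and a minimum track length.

The second of those settings discards candidates before anyone examines them. When admission is designed around strong examples, real but feeble ones are turned away as a group. An HIV antibody whose effect levels off at 35% inhibition, for instance, is scored as inactive against that strain if the rule demands 50%.

A peak limit keeps the brightest, so your retinal bubbles would probably lose out to choroid, clutter and noise. You could get a beautiful choroid beside an apparently bloodless retina.

That can happen even with a limit above your 120, so enter one that frames don't routinely reach. Should the retina be missing, reprocess with no limit before questioning the animal or the probe. Uncapping also lets in false peaks, so densities require cleaning before localization. Register, remove tissue by singular value decomposition over about 800 frames, subtract the vitreous intensity's standard deviation, and process the two flow directions separately. Start with a 3 × 3 kernel and 10-frame tracks, and check that almost nothing appears in the vitreous.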